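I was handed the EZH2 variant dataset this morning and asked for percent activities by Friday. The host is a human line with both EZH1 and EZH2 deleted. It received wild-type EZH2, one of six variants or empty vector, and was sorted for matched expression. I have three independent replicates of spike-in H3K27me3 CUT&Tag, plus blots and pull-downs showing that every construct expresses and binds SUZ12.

My first decision is what counts as zero. It needs to have the same background as the variant arms.

Empty vector can fail that test when a paralog is available to compensate. Losing EZH2 can push EZH1 protein up, and putting back even inactive EZH2 brings it down. The unrescued cells then seem to have an extra source of methylation, which makes weak variants score too low. That would call for a catalytically dead rescue as the baseline.

Here, though, EZH1 is deleted too. It cannot rise in the empty-vector arm or be displaced in the others, so they should all share the same assay background. Empty vector is a sound zero, and I have no reason to request another construct.

I will total the normalized signal over one fixed set of Polycomb targets and compute 100 × (variant − empty)/(wild type − empty) within each replicate. Expression and assembly are already confirmed. Friday's table will show each variant's three values, their mean and their spread.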